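It is easy to call a cell line sluggish when few of its cells cross a porous membrane. Yet a line that moves faster when sparsely seeded can fall behind on a crowded membrane, probably because its cells cling together on top. The count then reflects stickiness along with movement.

Likewise, when a bacterial mutant and its parent draw equal inflammatory signals from macrophages, the deleted protein seems irrelevant. But macrophages may ingest more of the mutant, which probably conceals a weaker stimulus from each bacterium. Both comparisons can mislead, probably because the groups differ in another quantity that enters the readout.

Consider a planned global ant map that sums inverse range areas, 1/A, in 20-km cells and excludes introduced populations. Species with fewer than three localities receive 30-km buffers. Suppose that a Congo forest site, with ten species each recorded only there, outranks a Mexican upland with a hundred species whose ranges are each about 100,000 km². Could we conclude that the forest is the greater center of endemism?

The places being ranked differ in how thoroughly their inhabitants are known, and that difference enters the arithmetic. A lead may therefore come entirely from the wrong source. Summed rarity corresponds to the cell count or inflammatory signal, and shortage of records to stickiness or uptake, although the mechanisms are unrelated. Each buffer covers 2,827 km², so ten single records equal about 350 of the upland species. Since one record usually understates a range, the forest's score is probably inflated, and the conclusion is unsupported.

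The weights need damping up to the range sizes that such ants might really have. Begin with 1/(A + 60,000 km²), a constant of about twenty buffers that rests on visual judgment. The ten species now equal only about 25 upland ones. Vary the constant from zero to 120,000 km², settle on the smallest that subdues isolated collecting spots without erasing established small centers, and only then compare the two places.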